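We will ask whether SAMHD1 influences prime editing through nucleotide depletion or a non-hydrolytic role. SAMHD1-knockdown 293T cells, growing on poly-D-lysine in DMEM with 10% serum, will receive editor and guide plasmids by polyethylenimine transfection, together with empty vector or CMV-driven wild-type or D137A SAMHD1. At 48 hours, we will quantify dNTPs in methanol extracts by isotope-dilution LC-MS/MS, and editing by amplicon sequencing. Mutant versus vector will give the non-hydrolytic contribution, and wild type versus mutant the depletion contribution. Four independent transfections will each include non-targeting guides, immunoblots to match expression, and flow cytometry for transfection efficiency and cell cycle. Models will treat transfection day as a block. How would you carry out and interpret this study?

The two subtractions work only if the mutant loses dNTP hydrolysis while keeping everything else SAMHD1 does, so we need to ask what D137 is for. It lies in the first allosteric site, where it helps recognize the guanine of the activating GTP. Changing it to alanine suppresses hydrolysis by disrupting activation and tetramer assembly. But how complete is that suppression in a cell, given that the active site is still intact? CMV-driven overexpression, plentiful GTP or normal subunits surviving the knockdown might each let some enzyme assemble. D137A could then lower dNTPs partway toward wild-type levels. Our first subtraction would label that depletion non-hydrolytic, and our second would underestimate the depletion contribution, even with perfectly matched blots. Results differ between laboratories, so we need to check this risk in our own cells.

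A damaged active site should not be rescued by any of those conditions. We should therefore add the catalytic mutant D207N at matched expression and use it for both comparisons. We then compare each mutant's 48-hour pools with vector and wild type, and call an editing effect non-hydrolytic only where dNTPs remain at vector levels.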